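What happens when a yardstick has a deficit of its own? I ask because of a case in fungal genetics. A copper-controlled promoter can turn a Cryptococcus gene down in mouse lung while leaving it on in brain, an inviting control. Yet fungal numbers can fall in brain too, probably from overexpression. Subtract that loss and the lung effect shrinks, as any effect does when its reference moves the same way.

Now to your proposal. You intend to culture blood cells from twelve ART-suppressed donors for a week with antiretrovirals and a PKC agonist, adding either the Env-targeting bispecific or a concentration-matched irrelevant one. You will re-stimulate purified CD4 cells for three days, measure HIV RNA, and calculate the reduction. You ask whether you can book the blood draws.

Your control, too, is far from untouched, and could absorb the difference you seek. It corresponds to the brain, with the agonist in place of the overactive promoter, although the biology is unrelated. In some donors, agonist pretreatment alone lowers the later RNA response. We don't know why, but it may leave your bispecific little to remove, and you would write "no killing".

The mycologist can stop comparing organs. You must keep your matched control, or you would credit the bispecific with the agonist's work. So book enough blood to add vehicle and agonist-only replicates for each donor. Flag drops beyond replicate variation by a rule set before you see the active arm. Exclude nobody, treat flagged null results as inconclusive, and recruit extra donors to allow for them.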